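Can a fly's preference change without showing? Hybrid males carrying a chromosome segment from another species may still reject its females completely, probably because several cues each suffice for refusal. Offer less objectionable hybrid females, and a shift can emerge. A response pinned at its limit conceals changes underneath.

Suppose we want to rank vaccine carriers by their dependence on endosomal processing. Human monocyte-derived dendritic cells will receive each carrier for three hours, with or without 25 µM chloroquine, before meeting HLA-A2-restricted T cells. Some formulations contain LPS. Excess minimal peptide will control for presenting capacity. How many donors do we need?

Notice that our control is an extreme stimulus, and such stimuli can draw full responses from impaired systems. Excess peptide, like the wholly unacceptable female, probably fixes the outcome, even when HLA-A2 has fallen. Scarce processed peptide has no such margin, so we could overrate endosomal processing in every donor.

Limited evidence shows that this chloroquine treatment can indeed lower surface HLA-A2 while sparing the peptide response. Before choosing a sample size, stain identically treated cells and divide background-subtracted HLA-A2 fluorescence by the vehicle value. Also compare at a peptide dose matching the carrier's response. If HLA-A2 falls, base your donor calculation on inhibitors that preserve it. Budget for each carrier with and without simultaneous LPS, analysed separately, because TLR4 stimulation can make presentation proteasome-dependent.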